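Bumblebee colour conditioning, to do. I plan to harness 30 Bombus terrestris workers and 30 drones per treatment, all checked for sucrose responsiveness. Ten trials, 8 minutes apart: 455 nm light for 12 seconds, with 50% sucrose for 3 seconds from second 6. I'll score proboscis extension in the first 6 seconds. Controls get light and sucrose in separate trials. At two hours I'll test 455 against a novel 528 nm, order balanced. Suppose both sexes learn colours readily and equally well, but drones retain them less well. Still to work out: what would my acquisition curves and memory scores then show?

Scoring ends before sucrose arrives, so the curves measure anticipation. Repeated feeding could sensitise bees to light, but the unpaired controls receive the same sucrose and would reveal this. Satiation could also depress responses unequally between sexes, although brief, small rewards should have little effect, and a sucrose check after testing would identify unresponsive bees.

Training with one colour could teach bees to respond to light generally. This would hide colour memory only if generalisation were nearly complete. Since 455 and 528 nm excite the blue and green receptors very differently, partial generalisation is more likely, and the novel colour measures it.

Under the stated supposition, both paired groups should start near zero on trial one and rise along overlapping curves to similar plateaus, while unpaired controls stay low. Eight-minute intervals should expose little of a retention difference that develops over hours. At two hours, workers should respond to 455 nm near their final training level and much less to 528 nm. Drones should show a larger drop at 455 nm and a smaller gap between colours. Purely as an illustration, both sexes might reach 70%, with workers then scoring 65% versus 20% and drones 40% versus 20%. With 30 bees per group, only a fairly large deficit will be clear.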